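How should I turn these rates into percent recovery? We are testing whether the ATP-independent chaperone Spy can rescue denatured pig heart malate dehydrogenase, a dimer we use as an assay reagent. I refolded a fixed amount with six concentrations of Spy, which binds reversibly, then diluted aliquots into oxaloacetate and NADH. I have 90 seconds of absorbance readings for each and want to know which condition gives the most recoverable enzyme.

Collect longer traces before ranking anything. A subunit can be almost native while held by a chaperone. In the cuvette, rebinding competes with dimer formation, so activity emerges gradually. More chaperone means a longer wait, and a 90-second rate could reject your best condition.

Try your highest Spy concentration for 30–60 minutes, extending the run until the slope has clearly stopped steepening. Then assay everything at identical enzyme concentration and dilution, reading immediately.

Fit each trace's steepest sustained straight stretch, treating NADH consumption as a positive rate. Recovery (%) is 100 × (sample rate − blank rate)/(native rate − blank rate), with equal enzyme in the native control. This includes subunits that assemble during the assay. If substrate depletion or product buildup cuts the acceleration short, report a lower bound.

The evidence for this behavior comes from GAPDH with trigger factor, so check your own pair. The lag should grow with Spy and shrink when you raise enzyme and Spy together. Activation should also be much faster than refolding from denaturant.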